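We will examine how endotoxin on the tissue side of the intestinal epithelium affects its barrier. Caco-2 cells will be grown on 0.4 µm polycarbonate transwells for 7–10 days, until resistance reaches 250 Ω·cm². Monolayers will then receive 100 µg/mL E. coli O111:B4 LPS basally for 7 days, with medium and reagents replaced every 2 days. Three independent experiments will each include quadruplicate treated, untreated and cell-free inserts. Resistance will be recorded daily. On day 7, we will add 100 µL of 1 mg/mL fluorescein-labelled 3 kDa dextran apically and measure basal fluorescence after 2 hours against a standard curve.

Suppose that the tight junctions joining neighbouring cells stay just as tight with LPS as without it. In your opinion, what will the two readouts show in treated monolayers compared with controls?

Picture a cell in your monolayer, a week or so after seeding and still differentiating. LPS reaches its underside through the filter within minutes and is renewed every two days. The dose is very high, so could the cell die and leave a hole, causing a leak even though the surviving junctions are tight? That would require losses to outrun repair. Caco-2 cells generally respond weakly to LPS, having little TLR4 and MD-2, and neighbours normally close beneath a dying cell as they extrude it. Persistent gaps seem unlikely, although a day 7 nuclear and ZO-1 stain would reveal them.

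Each day the cell also cools and loses CO2 while you measure resistance, and every second day it gets fresh medium. These disturbances can shift resistance noticeably, but the control cell experiences them too. With equal equilibration time and readings taken before feeding, they should not separate the groups.

During the final two hours, the cell drinks a little dextran and carries some across. LPS could stimulate this, but the route is minor and would need a large increase, which is unlikely in such an unresponsive cell.

I therefore expect both readouts to be essentially the same in treated and control monolayers. Blank-subtracted resistance will probably hold or climb from 250 Ω·cm² in both as they mature, with overlapping curves. Basal fluorescence will be similarly low in both, roughly a percent of the added dextran or less, and far below that of the cell-free inserts.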